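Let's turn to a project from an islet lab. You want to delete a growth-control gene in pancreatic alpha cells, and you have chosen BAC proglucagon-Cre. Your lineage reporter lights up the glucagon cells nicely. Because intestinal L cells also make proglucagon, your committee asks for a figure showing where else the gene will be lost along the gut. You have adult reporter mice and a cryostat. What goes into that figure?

Most of you will say chromogranin A, perhaps HuC/D for neurons, and then CD45 if something odd turns up. You could run all three and still have no name for the spindle-shaped cells glowing inside the villi. They are mesenchymal, they contain no proglucagon, and this driver labels them. You won't see them at birth, so stay with your adults.

Order antibodies against GLP-1, vimentin and α-smooth muscle actin. Why two mesenchymal markers? Some of these cells show one, and some the other. Give the lamina propria its own column on your score sheet, include proximal duodenum, and cover plenty of villi, because the cells come in clumps. Judge position, shape and hormone together. Then divide labelled GLP-1 cells by every labelled cell, cores included. That is your intestinal specificity.

Why should an islet biologist care? Losing a tumour suppressor in this stroma can apparently produce large polyps. For other kinds of gene, we don't know. So separate stroma from epithelium, ask whether your gene is expressed and deleted there, and trace again in the knockout.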